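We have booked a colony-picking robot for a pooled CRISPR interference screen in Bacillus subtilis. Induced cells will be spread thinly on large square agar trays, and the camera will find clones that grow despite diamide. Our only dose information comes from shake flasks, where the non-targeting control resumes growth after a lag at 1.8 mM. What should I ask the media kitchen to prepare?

Order test trays first, at 0, 45, 90, 180, 270 and 360 µM. Diamide can stop colonies far below your flask dose, probably because a crowded culture uses it up while diffusion keeps replenishing it around lone cells. One tenth is only a starting guess for your system, and a twofold error can mean satellites or bare agar. Use fresh trays with your actual inducer, antibiotic and cells per unit area. Give the robot whichever concentration leaves separate, satellite-free colonies at 40 hours, and shift the series downward if only the untreated tray grows.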